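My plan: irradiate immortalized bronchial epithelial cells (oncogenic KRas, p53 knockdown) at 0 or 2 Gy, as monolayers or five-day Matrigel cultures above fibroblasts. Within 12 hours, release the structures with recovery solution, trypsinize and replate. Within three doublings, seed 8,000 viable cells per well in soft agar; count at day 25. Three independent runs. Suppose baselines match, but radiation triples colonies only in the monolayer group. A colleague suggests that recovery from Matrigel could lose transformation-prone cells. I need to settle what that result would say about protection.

Cold recovery solution loosens Matrigel and releases whole structures, which are pelleted together before trypsinization. Losses should therefore be largely indiscriminate, and seeding equal viable numbers corrects for yield.

If recovery removed a transformation-prone subpopulation, the unirradiated 3D cultures should also give fewer colonies, yet the baselines match. To erase a threefold rise, it would have to remove nearly all the newly affected cells while sparing the spontaneous colony formers, within hours of irradiation and before any transformed phenotype had developed. That is implausible.

The result would support protection: cells irradiated under these 3D co-culture conditions are less susceptible than monolayers to transformation by 2 Gy, as measured by anchorage-independent growth.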